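This guidance is for counting germ cells by fluorescent in situ hybridization in newly hatched sexual *Schmidtea mediterranea*. At one day old, about 60% of *nanos*-positive cells in the anteroventral region, where ovaries form, lack detectable *piwi-1*, a marker of germ cells and neoblasts. Counting *nanos* alone there gives roughly 2.5 times the double-positive count and probably overestimates female germ cells.

The extra cells also lack the germline marker *klf4l* and are probably outside the germline. They could be somatic cells, such as neurons of the adjacent brain, although some could instead be early germ cells with too little *piwi-1* to detect. Nonspecific *nanos* signal is also possible.

Before relying on *nanos* alone, stain several age-matched hatchlings for both *nanos* and *piwi-1* and measure their anteroventral overlap. Confirm that neoblasts at the same depth show clear *piwi-1*, so that failed staining is not mistaken for absence. If the identity of the extra cells matters, add a pan-neuronal marker and a second, nonoverlapping *nanos* probe.

If many cells lack *piwi-1*, the first thing to try is counting only double-positive cells, while reporting *nanos*-only cells separately as unidentified. Keeping both tallies leaves the data usable whatever those cells prove to be. One way to score them is to collect confocal stacks and judge each channel independently. Do not substitute *klf4l* or require it as a third marker, because it misses nearly half of the female double-positive cells in hatchlings.

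For existing *nanos*-only counts, you can try estimating double positives by multiplying by the coexpressing fraction. Measure that fraction in age-matched animals with your own protocol, since it may depend on staining sensitivity.

The gap is established for one-day-old sexual hatchlings stained with tyramide amplification. For embryos, older hatchlings, juveniles, regenerating or asexual animals, and other species or staining methods, include *piwi-1* as a cheap precaution in new stains, and measure the overlap before revising old counts.

Counting *nanos* alone is adequate in the dorsolateral region of hatchlings, where testes form and the *nanos*-positive cells also express *piwi-1*. Adult ovaries show no comparable excess either. For female counts in hatchlings, stain for both markers by default and report double-positive and *nanos*-only cells separately.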